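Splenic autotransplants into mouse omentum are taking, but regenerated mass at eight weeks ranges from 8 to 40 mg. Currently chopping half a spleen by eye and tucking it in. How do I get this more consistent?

Standardize the starting weight and fragment size first, since chopping by eye varies both. Thick pieces die centrally and regenerate from a surviving rim, so equal weights can still give different yields.

Cut slices about 1 mm thick against a ruler, keep them in cold saline, and give each mouse the same number and blotted weight, say four pieces totalling 30 mg, within 10%. Spread them apart on well vascularized omentum, fold it over, and secure it with one fine suture without strangling the vessels.

Match age and sex, and remove the native spleen completely, because remnants suppress regrowth. At harvest, look for stray nodules and trim off fat and pancreas before weighing. Some spread will remain, so report recovered mass relative to implanted mass too.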